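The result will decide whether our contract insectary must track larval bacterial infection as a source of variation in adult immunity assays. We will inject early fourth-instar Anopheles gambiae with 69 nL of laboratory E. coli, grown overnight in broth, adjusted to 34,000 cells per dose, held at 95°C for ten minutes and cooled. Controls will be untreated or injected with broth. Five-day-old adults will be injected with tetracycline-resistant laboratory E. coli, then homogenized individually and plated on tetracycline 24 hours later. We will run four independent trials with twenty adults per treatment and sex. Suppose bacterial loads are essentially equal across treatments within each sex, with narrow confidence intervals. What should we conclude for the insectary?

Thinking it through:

Colonies on tetracycline plates measure how many challenge bacteria remain viable in each adult after 24 hours. The antibiotic excludes most resident flora, so background growth is unlikely to conceal a difference. Equal counts would thus indicate similar net control of this challenge at this age.

Poor precision could produce an empty null result, but there are eighty adults per treatment and sex across four trials, and narrow intervals that reflect variation between trials would exclude a large effect. Wounding could also stimulate immunity in both injected groups and obscure the comparison. In that case both would differ from the untreated group, which in the supposed result they do not.

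What remains is whether the treated larvae were ever infected. Ten minutes at 95°C kills laboratory E. coli, so they received a single dose of dead cells. Peptidoglycan survives heating and can trigger immune signalling, but dead cells cannot multiply, consume nutrients or keep renewing that stimulus. About a week or more, including metamorphosis, separates the injection from the adult challenge. A response to dead material could fade in that time, whereas living bacteria can persist into the adult and could alter its hemocytes, antimicrobial peptide levels or body condition. Equal loads are therefore compatible both with larval infection being irrelevant and with it mattering only when the bacteria are alive. Those two possibilities call for opposite decisions at the insectary, where the concern is living bacteria.

The supportable conclusion is only that this dose of heat-killed E. coli in larvae does not appreciably change adult bacterial load in this assay. It almost certainly cannot justify dispensing with tracking, which would risk overlooking a real source of variation, although it does not show that tracking is needed either. Before deciding, add a group given a survivable dose of live, tetracycline-sensitive E. coli, and record survival to adulthood so that the loss of weaker larvae is not mistaken for altered immunity.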